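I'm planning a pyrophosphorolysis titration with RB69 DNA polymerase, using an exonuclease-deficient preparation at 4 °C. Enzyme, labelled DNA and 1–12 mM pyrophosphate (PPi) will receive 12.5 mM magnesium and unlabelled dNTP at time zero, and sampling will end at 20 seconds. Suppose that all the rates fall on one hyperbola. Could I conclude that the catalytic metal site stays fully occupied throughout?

You would be inferring the condition of one step from the speed of a whole sequence. When a step is much faster than its neighbours, it can slow considerably while the overall rate hardly moves.

Here, PPi ties up magnesium, which could leave the catalytic site partly empty and slow the chemistry. But label release also includes departure of the nucleotide. In T7 DNA polymerase, chemistry runs at about 140 s⁻¹ and release at 1.7 s⁻¹, which probably explains why its rates stay hyperbolic with PPi nearly equal to total Mg²⁺. If your enzyme is similar, you could credit it with tight metal binding that it doesn't have. So no, the curve wouldn't establish full occupancy.

Nor would the upper points be invalid just because they exceed the roughly 5 mM solubility limit. Freshly mixed Mg-PPi takes about 30 seconds to precipitate, so keep your magnesium start. Verify that delay by turbidity in your buffer, check that several half-lives fit inside it, and confirm that PPi doesn't bind without metal.

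Then fit the rates without an occupancy correction and call the constants apparent. To probe the metal's influence, repeat the 12 mM point with more Mg²⁺. If depletion isn't limiting label release, the early rate should barely change.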